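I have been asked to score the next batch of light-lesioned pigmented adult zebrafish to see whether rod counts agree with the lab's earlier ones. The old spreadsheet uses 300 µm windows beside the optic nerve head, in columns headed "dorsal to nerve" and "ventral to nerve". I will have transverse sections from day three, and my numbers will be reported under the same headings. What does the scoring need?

My first thought is that the nerve sits in the ventral half of these sections. That matters whenever somebody turns counts beside it into a statement about retinal halves. After diffuse light damage, the windows show rod loss only dorsally, although the central lesion is mostly ventral when measured from the arc midpoint. For that kind of statement I would trace the arc and halve it.

My job, though, is to match earlier counts, and the headings already describe position relative to the nerve. Nobody is claiming anything about halves. Moving the windows would sample different tissue, and switching to lesion extent would give me a different quantity. Either change would spoil the comparison I am supposed to make.

So I will pick sections containing the nerve head, lay out 300 µm on each side exactly as before, and count rods with the same label and counting rules. The results will go under the existing headings, and I will compare each window with its earlier counterpart.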